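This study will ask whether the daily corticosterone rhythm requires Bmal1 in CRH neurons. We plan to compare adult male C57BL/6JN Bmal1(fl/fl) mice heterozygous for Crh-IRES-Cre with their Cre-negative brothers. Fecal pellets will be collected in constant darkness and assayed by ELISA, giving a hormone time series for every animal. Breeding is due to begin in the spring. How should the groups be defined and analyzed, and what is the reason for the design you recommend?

Each hormone series comes from a mouse whose CRH neurons may or may not have lost BMAL1, and its genotype does not settle which. In these males, one Cre copy leaves the protein in paraventricular (PVN) CRH neurons and, on limited evidence, leaves the rhythm normal. Two copies remove it, roughly halve the amplitude and scatter the daily peaks. The proposed comparison could therefore make a necessary gene look dispensable. Why one copy falls short is unknown. Results also differ between labs, so staining will define our groups.

1. Before expanding the colony, we will genotype both the wild-type and knock-in Crh alleles and obtain floxed males with zero, one and two Cre copies.
2. We will reveal CRH cell bodies with colchicine in the lateral ventricles (1 µl per side at 1 µg/µl) and perfuse 24 hours later. Because BMAL1 cycles, all perfusions will be at CT 6.
3. We will co-stain CRH and BMAL1, compare the fraction of PVN CRH neurons retaining BMAL1, and confirm that it remains in neighboring cells and the suprachiasmatic nucleus.
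4. We will raise Crh(Cre/Cre) males without floxed Bmal1. Their hormone rhythms and locomotion appear normal, but the evidence is slight, so we will include enough to judge.
5. After at least a week of cage habituation in a light cycle and 24 hours of darkness, we will collect feces every four hours for three days.
6. We will compare each mouse's daily amplitude and peak time, since averaging makes scattered peaks look flat. Control genotypes will be pooled only if all retain BMAL1 and have similar rhythms.

Loss of the PVN clock would be one possible explanation for a defect, but CRH cells elsewhere also lose BMAL1, and a knock-in contribution is not excluded.

If one copy deletes well, we will stay heterozygous. If only two do, we will use homozygous knockouts with homozygous Cre-only controls. If neither does, or those controls are abnormal, we will change the deletion strategy.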